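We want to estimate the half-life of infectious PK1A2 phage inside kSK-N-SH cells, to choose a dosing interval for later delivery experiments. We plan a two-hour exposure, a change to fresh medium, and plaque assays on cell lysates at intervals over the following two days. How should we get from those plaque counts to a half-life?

Start with what makes a plaque. A lysate at time t contains infectious phage from inside the cells, I(t), and from their surfaces, S(t):

L(t) = I(t) + S(t)

A curve fitted to L mixes intracellular loss with the fate of surface phage. Matched, unlysed cells expose only their surface phage, giving U(t) ≈ S(t), so:

I(t) ≈ L(t) − U(t)

A difference between two large, similar counts is imprecise, so S must first be made small. Cold acid leaves PK1A2 bound and alters cell morphology, while proteases inactivate the free phage incompletely at best. The phage holds on to polysialic acid, and excess soluble polysialic acid competes for that binding. The following protocol removes all visible surface phage. Use it whole, since its temperature, medium and washes may contribute.

1. Wash twice with culture medium.
2. Give three five-minute incubations in medium with 1 mg/mL polysialic acid at 37 °C in 5% CO₂.
3. Wash five times with PBS.
4. At harvest, trypsinize briefly, spin at 400 × g for four minutes and wash twice with PBS.
5. Lyse in a buffer that preserves infectivity, and titer alongside matched, unlysed cells.
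6. Calculate L − U, confirming that U is a small fraction of L.

Perform steps 1 to 3 when the exposure ends, before adding fresh medium, so that bound phage cannot keep feeding the internal pool. Some may enter during the warm incubations, so set time zero after stripping. Verify removal beforehand on cells loaded with fluorescent phage at 4 °C, comparing unstripped wells with wells stripped with and without competitor.

If loss is first order, then:

ln I(t) = ln I(0) − kt, and half-life = ln 2 ÷ k

Use counts per whole well, so that cell division does not masquerade as loss. Plot ln(L − U) against time, and calculate the half-life from the range over which the decline is straight.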